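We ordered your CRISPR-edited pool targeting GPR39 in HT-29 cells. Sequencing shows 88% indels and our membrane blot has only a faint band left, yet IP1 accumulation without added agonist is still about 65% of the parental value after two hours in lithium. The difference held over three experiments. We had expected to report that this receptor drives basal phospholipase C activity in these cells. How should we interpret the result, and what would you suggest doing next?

I'd report for now that GPR39 contributes to basal phospholipase C activity, treating the 35% drop as a minimum. The remainder may reflect other receptors and GPR39-independent turnover, but also residual receptor, because a pool retains unedited and in-frame alleles. A little of a strongly constitutive receptor can sustain a disproportionate signal, so cells with one working allele might signal almost normally. Whether that holds for endogenous GPR39 is uncertain, so you need a complete knockout.

1. Measure both lines with and without lithium, normalised to cell number. Subtracting pre-existing IP1 may increase the apparent contribution.
2. Isolate two or three clones with frameshifts in every allele, and confirm that they don't respond to a GPR39 agonist such as TC-G 1008. Their basal IP1 is your GPR39-independent background.
3. Add 1 µM YM-254890 to see how much of the remainder requires Gq/11.
4. Before publishing, compare with a non-targeting control pool and rescue with guide-resistant GPR39 at near-native levels, to confirm that the drop is specific.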